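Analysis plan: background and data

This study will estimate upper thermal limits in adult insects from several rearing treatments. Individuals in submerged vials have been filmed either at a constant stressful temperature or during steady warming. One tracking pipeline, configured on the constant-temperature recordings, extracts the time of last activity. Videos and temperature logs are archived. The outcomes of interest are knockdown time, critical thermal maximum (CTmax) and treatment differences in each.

Bias will be estimated separately for the two assays because its direction may differ. Undetected twitches can make static knockdown early, whereas a static noise threshold can inflate ramp CTmax, probably by admitting artifacts after coma. As this expectation rests on little evidence, we will apply no preset correction.

For each species and assay, the threshold will be the maximum signal from dead insects filmed for a full run. It will be subtracted from activity in 15-second bins, with negative values set to zero. Endpoints well after the collapse of activity will trigger video review.

An observer will score a subset from every combination of assay and treatment. We will report automated minus manual differences and test method and method-by-treatment effects within each assay. Ramp timing errors will be multiplied by the heating rate to give degrees.

Secondary outcomes will be total distance and last midline crossing by the body centre, with non-crossers counted. Any unvalidated CTmax will be labelled a relative measure that is more likely high than low.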